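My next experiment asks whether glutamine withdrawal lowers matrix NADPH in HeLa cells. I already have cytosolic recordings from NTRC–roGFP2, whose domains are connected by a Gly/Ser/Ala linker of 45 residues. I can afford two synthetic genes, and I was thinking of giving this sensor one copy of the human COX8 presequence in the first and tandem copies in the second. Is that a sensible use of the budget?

Spend the two genes on linker lengths instead, one of 30 residues and one of 45, each behind a single COX8 presequence. Both of your proposed designs retain a linker that can block mitochondrial accumulation, and doubling the presequence is not known to overcome that. The ordinary presequence suffices with 30 residues, and you should lose essentially no NADPH response, so make that your working construct. This rests on qualitative observations with just two linkers. Verify it by co-staining mitochondria, and begin glutamine withdrawal only once the sensor overlaps the stain.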